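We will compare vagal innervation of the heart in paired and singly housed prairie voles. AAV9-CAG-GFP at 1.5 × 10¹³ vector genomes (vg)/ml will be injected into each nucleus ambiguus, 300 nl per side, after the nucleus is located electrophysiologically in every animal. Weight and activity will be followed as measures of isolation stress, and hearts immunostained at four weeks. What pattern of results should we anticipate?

Targeting in an uncommon species would ordinarily worry a reviewer, but you will locate the nucleus individually. I am more struck that a large dose of label, left in an essential structure, is assumed to be inert. When a measuring tool causes harm only after an apparent recovery, the harm tends to be attributed to whatever is being studied.

Here that is isolation. You may see voles recover well and then lose weight, grow inactive or die before week four, possibly in both groups. This could be mistaken for stress or bury a true housing effect.

My grounds come from mice, in which AAV in the ventrolateral medulla can bring on sudden toxicity after two to three weeks. With the cause unknown, I can only suspect it in voles. The reported mouse remedy, which preserves labeling in cardiac ganglia, is a tenfold dilution, here to 1.5 × 10¹² vg/ml, and 50 nl at each of three sites along the right nucleus. Please pilot that in paired voles for four weeks, with daily breathing, weight and activity checks and humane endpoints. Require both healthy animals and visible cardiac axons before adding the housing comparison.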